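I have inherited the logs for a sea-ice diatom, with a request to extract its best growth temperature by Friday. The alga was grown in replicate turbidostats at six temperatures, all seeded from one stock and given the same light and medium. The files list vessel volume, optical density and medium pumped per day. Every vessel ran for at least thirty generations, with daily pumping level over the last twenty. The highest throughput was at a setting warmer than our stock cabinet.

A polar organism doing best above its maintenance temperature makes me ask whether the speed lasts. It might not if the rate came from one heavily inoculated batch, covering just two or three doublings after warming. In that case I would want at least three passages before believing it.

These logs already answer the question. At fixed density and volume, pumping tracks growth, and it stayed level for twenty generations. Cells that were progressively failing would have needed less and less medium. These rates are sustained, and serial transfers would add nothing useful.

So I will do the standard calculation. For each vessel, I will divide mean daily flow over the level period by working volume. That gives the dilution rate, which equals the specific growth rate at steady state. Then I will average the replicates, plot rate against temperature and report the peak, along with the scatter, temperature spacing and light level. The warmer setting is a legitimate answer, and Friday is realistic.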